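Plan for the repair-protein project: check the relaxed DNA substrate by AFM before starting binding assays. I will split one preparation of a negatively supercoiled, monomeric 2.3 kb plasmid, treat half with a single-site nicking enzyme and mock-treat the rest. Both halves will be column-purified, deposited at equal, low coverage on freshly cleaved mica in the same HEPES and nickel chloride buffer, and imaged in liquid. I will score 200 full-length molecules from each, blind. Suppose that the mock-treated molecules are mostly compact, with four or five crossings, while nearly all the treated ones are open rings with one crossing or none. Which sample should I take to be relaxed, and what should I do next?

A 2.3 kb plasmid has about 220 helical turns, so a typical bacterial superhelical density of around minus 0.06 leaves it roughly thirteen turns short. Some of that deficit is held as twist, and adsorption changes how much appears as writhe, so four or five resolved crossings in a compact molecule is reasonable. One nick lets the strain escape far faster than you can purify the DNA. The resulting ring is about 780 nm around, or fifteen persistence lengths, and will occasionally fall across itself by chance.

The surface could mislead you if it opened supercoiled molecules or collapsed relaxed ones, and nickel does influence how DNA settles on mica. However, both halves meet the same buffer and surface, and the mock sample shows that compact forms survive deposition. Column purification removes enzyme and reaction salts from the comparison, while low coverage makes overlaps between molecules rare.

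Double-strand cutting would produce linear molecules with two visible ends, which does not fit a population of rings. Extensive nicking during handling would have opened the mock sample too. With 200 molecules per group, the sampling uncertainty on each proportion is at most about seven percentage points, far smaller than your difference, and blind scoring deals with expectation bias. The treated rings do retain their nick, but that is inherent in the substrate you chose to make.

Take the enzyme-treated sample, with its open rings, as relaxed, and the mock-treated sample as still supercoiled. I would be very confident in that assignment. The substrate has passed its check, so go ahead with the binding assays as planned.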